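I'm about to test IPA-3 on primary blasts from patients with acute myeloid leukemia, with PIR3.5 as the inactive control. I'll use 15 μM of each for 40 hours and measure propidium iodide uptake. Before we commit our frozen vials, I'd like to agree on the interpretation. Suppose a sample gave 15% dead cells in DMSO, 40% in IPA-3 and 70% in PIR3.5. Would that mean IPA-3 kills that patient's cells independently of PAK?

Set the PIR3.5 reading aside for that sample and compare IPA-3 with DMSO. You could say that IPA-3 kills those blasts, with the mechanism still open. The two compounds need not share side effects, so death in the analog neither shows that IPA-3 acts off-target nor gives you a background to subtract.

This problem is known in HL-60 suspension cultures. There, for unknown reasons, 20 μM PIR3.5 for 48 hours can kill roughly 90% of cells against roughly 30% for IPA-3, although it is mild in most leukemia lines. In primary blasts at your dose, it is a risk to check sample by sample.

Split each thaw into all three treatments at the same density. Keep PIR3.5 as a control wherever it stays near DMSO, without treating that as proof of PAK dependence. If it kills, repeat with a second lot, then try an unrelated PAK inhibitor and, where feasible, genetic depletion. Confirm that PAK2 Ser141 phosphorylation falls before believing a negative knockdown.

Record your supposed sample as sensitive to IPA-3, and reserve a vial for those follow-ups.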